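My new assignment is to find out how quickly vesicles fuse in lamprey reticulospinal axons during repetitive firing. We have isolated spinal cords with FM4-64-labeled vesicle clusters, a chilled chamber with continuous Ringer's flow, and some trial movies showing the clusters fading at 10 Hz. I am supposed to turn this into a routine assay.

What could separate fading from fusion? A vesicle might be recaptured with its slowly departing FM4-64 still aboard, beyond the reach of bath flow. I would then undercount release.

My assay therefore needs a cyclodextrin scavenger, Advasep-7 or Captisol at roughly 1 mM, supplied during washing and throughout stimulation. Support comes from hippocampal cultures and is inconsistent elsewhere, so I have to validate it in the cord. With scavenger present for both dyes, the quicker-leaving FM2-10 must fade no faster than FM4-64. Otherwise, I will improve clearance and test again.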